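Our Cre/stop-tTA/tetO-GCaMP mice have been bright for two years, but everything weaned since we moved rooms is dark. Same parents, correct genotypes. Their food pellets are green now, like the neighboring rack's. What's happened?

They are almost certainly eating doxycycline chow, which is often dyed green. Doxycycline stops tTA from binding tetO, so GCaMP stays off despite correct genotypes. Dye isn't proof, so check the bag label and ask the staff what your rack has been fed, and since when. Your cages probably inherited the neighbors' feeding instructions.

1. Put everyone back on the original diet, including breeders, since doxycycline reaches pups through the placenta and milk. Use clean cages and hoppers, and change the bedding again after a few days because crumbs and feces carry the drug.

2. Image a few dark animals weekly at your old settings, with a known bright sample for comparison. Expression often starts returning within two weeks, but can take one to two months or longer after prolonged exposure, particularly in brain.

3. Keep the breeders going. Animals suppressed throughout development may never reach their usual brightness, so litters conceived a few weeks after the switch are your safest source for quantitative work. You shouldn't need to replace the line.

4. Flag every exposed animal in your records, including older mice imaged since the move. Even those that recover have a different history of GCaMP expression and antibiotic exposure, so check before pooling them with earlier cohorts.

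If the pellets turn out to be drug-free, check for medicated water, then stain a dark animal's tissue with anti-GFP alongside an old positive sample. Strong staining points to the imaging setup, while none means expression really is off and it is time to check Cre activity and stop excision.

Have the diet written into the facility's husbandry instructions and put "No doxycycline" cards on your cages. Tell the neighboring lab today as well, because if the diets were swapped, their mice may have been missing their doxycycline for just as long.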